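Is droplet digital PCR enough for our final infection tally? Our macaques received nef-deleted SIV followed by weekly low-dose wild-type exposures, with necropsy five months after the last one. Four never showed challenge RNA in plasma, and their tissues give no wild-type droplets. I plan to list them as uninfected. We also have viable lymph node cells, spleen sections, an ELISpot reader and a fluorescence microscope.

Even digital PCR can miss an infection that was suppressed or cleared. Look for its traces by running IFN-γ ELISpot on node cells with Nef peptides your vaccine cannot encode, subtracting medium-only spots. Also stain spleen specifically for wild-type Nef and score it blind.

If either is reproducibly positive, report probable controlled or cleared infection, apart from both viraemic and entirely negative animals. Call the latter "no evidence of infection". Support for these markers is sparse, so set thresholds using vaccinated, unchallenged controls and verify that the deletion has not repaired.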